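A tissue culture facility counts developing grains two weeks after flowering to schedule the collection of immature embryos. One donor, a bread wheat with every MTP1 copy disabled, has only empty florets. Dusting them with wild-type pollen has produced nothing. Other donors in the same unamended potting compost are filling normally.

The likely cause is zinc toxicity. Without MTP1, ordinary compost can sterilize carpels as well as anthers, and even soil with half the zinc prevents selfed seed.

Start fresh donors. Rinse all compost off the seedling roots, plant in 1:1 sand and perlite, and give complete nutrients containing just 0.005 µM ZnSO₄ three times a week. Grains should then develop. This remedy has been tried in only one cultivar, so check grain counts against wild-type siblings treated identically.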